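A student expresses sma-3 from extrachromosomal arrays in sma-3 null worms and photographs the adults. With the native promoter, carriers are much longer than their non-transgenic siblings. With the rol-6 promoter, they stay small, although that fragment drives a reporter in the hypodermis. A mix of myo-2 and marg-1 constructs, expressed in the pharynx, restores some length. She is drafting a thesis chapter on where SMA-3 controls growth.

**Can she exclude the hypodermis?**

No. The collagen promoters rol-6 and dpy-7 can be active there yet give no Smad rescue alone.

**Which driver should she try next?**

She should use elt-3, expecting partial rescue. Findings differ between laboratories, so she should check it against rol-6 with an identical cassette and allele.

**How could her failed construct still prove informative?**

She should inject the pharyngeal mix with and without it, then compare gains over siblings across several lines. It may add substantial length, which would suggest that the hypodermis contributes.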